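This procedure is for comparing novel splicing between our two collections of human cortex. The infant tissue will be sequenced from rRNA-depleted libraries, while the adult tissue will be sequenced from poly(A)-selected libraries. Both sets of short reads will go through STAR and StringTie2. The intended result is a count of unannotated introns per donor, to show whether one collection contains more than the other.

Split alignments come from real splicing, but also from STAR placing false introns between nearby similar repeats. Suspect junctions hold roughly 7% of spliced alignments in rRNA-depleted cortex, five to eight times the poly(A) level, and will inflate the infant counts.

1. Run EASTR on each alignment before assembly. It compares 100-base windows at the two splice sites, counts genomic copies and removes suspect alignments. This step matters most, because false junctions can be canonical, recurrent and annotated.
2. Keep the flagged list, because a few entries could be real.
3. Assemble the filtered alignments. Expect about 5–20% fewer unannotated introns, usually with a small gain in reference transcripts.
4. Apply motif, overhang and support checks, since the screen passes any junction with dissimilar flanks.
5. Report both collections' flagged fractions and recount distinct junctions, so that false ones are not credited as splicing. If the gap closes, report no excess. If it remains, compare both ages with one library method before attributing it to development.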